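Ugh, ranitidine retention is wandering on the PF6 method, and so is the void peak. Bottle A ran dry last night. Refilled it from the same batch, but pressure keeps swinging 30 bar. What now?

You almost certainly have air in the pump from running dry. That makes the flow uneven, which moves ranitidine and the void peak together.

1. Degas bottle A and make sure its inlet filter is submerged.
2. Open the purge valve and run 100% A at 3 to 5 mL/min for five to ten minutes, tapping the line to free bubbles. If nothing moves, draw liquid through with a syringe, since a dry pump may not prime itself. Purge the other channel too.
3. Return to method flow and composition, then close the valve. Pressure ripple should settle to its usual level, typically under 1 to 2%.
4. If it still swings, replace the column with a union and purge A with water, isopropanol, water again and then eluent. Isopropanol shifts stubborn bubbles and often frees sticky check valves.
5. If that fails, clean or replace the check valves, starting with the inlet. Drips or salt under the pump head point instead to seals damaged by running dry.

Once pressure is steady, allow at least 20 column volumes for the PF6 to re-equilibrate, then confirm with five or six standard injections. If the void time is stable but ranitidine still drifts, the column just needs longer. Rerun anything injected since the bottle emptied, and set a low-pressure cutoff to stop the pump next time.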